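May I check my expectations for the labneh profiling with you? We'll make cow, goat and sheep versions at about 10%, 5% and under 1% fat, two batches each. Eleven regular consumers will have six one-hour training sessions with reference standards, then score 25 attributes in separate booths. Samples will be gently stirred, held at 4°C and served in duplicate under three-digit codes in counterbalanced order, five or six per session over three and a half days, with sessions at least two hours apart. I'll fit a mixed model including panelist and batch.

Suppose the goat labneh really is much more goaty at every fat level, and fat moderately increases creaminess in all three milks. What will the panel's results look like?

You should see two clear patterns. Goat labneh will score well above cow and sheep for goaty aroma and flavour at all three fat levels, giving a strong milk effect. Creaminess will rise more modestly from under 1% through 5% to 10% fat in each milk, giving a fat effect with roughly parallel lines. The two extremes should separate most clearly, while neighbouring fat levels may overlap in pairwise comparisons.

I do wonder how consistently eleven newly trained consumers will score, since the same person will give the same labneh somewhat different marks on different occasions. But to distort the pattern, those errors would have to follow particular products or be very large. Blind codes and counterbalancing spread order and session effects across products, and the reference training and short, spaced sessions limit drift and fatigue. Each of your nine formulations gets 44 ratings, from eleven people, two batches and duplicates, and each milk or fat level gets 132. Those aren't independent replicates of manufacture, but they do average out tasting noise well, and your model handles generous scorers and batch differences. Inconsistency will widen the error bars a little without changing the picture.

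If you plot the attributes by PCA, I'd expect the goat samples to group towards the goaty descriptors, with the samples in each milk ordered by fat along the creaminess direction. I'd run it as planned.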